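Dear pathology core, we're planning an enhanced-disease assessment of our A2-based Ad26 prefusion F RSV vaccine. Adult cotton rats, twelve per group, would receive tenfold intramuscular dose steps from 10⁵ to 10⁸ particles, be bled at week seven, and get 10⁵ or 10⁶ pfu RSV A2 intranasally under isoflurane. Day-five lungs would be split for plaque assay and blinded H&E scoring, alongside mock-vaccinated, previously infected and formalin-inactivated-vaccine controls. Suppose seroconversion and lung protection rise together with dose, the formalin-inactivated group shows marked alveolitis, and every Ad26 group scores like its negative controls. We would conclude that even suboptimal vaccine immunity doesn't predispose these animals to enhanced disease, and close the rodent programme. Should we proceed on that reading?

Several parts of this design protect against false reassurance. Marked alveolitis in the formalin-inactivated group would show that the challenge, day-five sampling and scoring can detect enhancement. Some of that inflammation may reflect cell-culture antigens, but this would not explain away clean Ad26 lungs. Previously infected animals provide a benchmark for harmless recall inflammation, and intranasal delivery under anaesthesia should reach the lower airways.

My main concern is whether any animal would actually have the suboptimal immunity you want to assess. Enhancement is tested when a vaccine-primed response meets virus replicating in the lung. Cotton rat lungs are relatively easy to protect, and you are challenging with the strain that matches the vaccine. Across tenfold dose steps, animals could pass straight from no response to complete lung protection.

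Seroconversion and protection rising together is consistent with exactly that. An intermediate group could look partly protected on average while consisting of nonresponders, which behave like mock-vaccinated animals, and responders, which clear the virus. Both would have unremarkable histology, and every control would still perform properly. Seronegative animals might have primed T cells, but you would have no evidence of that. The higher challenge dose helps, though it may not overcome matched neutralising antibody. I think this gap is quite plausible, and group averages cannot exclude it.

I would therefore not close the programme on that reading alone. First, pair each animal's prechallenge antibody titre with its lung virus titre and pathology score. If a reasonable number show both a vaccine response and substantial lung replication without excess alveolitis, enhancement risk in this model is probably low. If such animals are scarce, add a low-dose cohort challenged with a less well-matched strain, such as RSV B, to produce breakthrough in responders, keeping the same controls.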